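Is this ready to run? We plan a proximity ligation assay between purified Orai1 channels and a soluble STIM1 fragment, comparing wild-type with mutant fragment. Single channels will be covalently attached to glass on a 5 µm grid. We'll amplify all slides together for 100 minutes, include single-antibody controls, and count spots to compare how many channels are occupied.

You are equating one visible object with one unit, so I looked for any way that units could gather. Groups that can't be resolved get scored once, and the tally falls short. Fish spotters, for instance, may log several distant schools as one large sighting.

Something similar can happen with your proteins in cells. Store depletion sometimes enlarges spots without adding any, possibly because neighbouring amplification products merge. Labs differ on this, so cell experiments need count, area and intensity compared in their own controls before a readout is chosen.

Merging, however, needs close neighbours. Your channels cannot move, and their spacing is several times the width of a spot, which is around a micrometre or less. Each spot therefore marks one occupied channel. Run it as written, and compare counts over equal areas of the grid.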